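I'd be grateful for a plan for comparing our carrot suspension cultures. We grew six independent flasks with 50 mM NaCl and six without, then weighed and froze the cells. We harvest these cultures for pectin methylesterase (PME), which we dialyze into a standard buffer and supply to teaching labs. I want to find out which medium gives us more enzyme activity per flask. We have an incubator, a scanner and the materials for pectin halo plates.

Run both sets of preparations on the same kind of plate and take the comparison at face value. It would be misleading if you were asking how active PME is inside salt-treated cells, since salt can stimulate existing enzyme and extraction removes that environment. That question calls for salt in the gel and measurements of wall pectin. Your product, however, is dialyzed enzyme in a standard buffer, so extractable activity is exactly the quantity you need.

1. Grind each flask's cells separately in cold buffer, using the same volume per gram. Your usual high-salt extraction buffer is suitable for releasing wall-bound enzyme. Keep extraction times equal and clear the extracts by centrifugation.

2. Dialyze all twelve into your standard buffer as you would for supply, and record each final volume.

3. Make one batch of gel containing 1% agarose, 0.1% highly esterified pectin, 50 mM Na₂HPO₄ and 12.5 mM citric acid at pH 7.0. Pour it to a uniform depth, since thickness affects halo size.

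4. Load equal volumes in duplicate, with both media represented on every plate. Give each plate a boiled sample and a twofold dilution series of one reference preparation.

5. Leave the plates overnight at 37°C, stain with ruthenium red, rinse and scan.

6. Plot reference halo area against the logarithm of concentration, and read each sample from that curve. Dilute and repeat any that exceed its range.

7. Calculate yield per flask as relative activity per mL × dilution factor × final volume in mL. Also divide by cell mass, which shows whether a difference merely reflects growth.

8. Average the duplicates and compare the six yields per medium, reporting the difference with a confidence interval.

Choose the medium with the higher yield. If the interval rules out a worthwhile gain from salt, keep the plain medium.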